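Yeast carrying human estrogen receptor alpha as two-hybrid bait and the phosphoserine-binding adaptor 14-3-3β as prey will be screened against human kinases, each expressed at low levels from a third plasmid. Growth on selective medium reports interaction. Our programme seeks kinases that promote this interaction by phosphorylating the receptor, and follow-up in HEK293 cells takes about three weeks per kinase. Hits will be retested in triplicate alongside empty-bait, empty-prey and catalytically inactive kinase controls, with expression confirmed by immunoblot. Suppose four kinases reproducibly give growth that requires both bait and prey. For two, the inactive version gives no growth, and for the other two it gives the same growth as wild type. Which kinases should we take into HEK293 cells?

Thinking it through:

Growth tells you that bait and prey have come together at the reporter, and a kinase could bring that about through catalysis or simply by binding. It could also do both, which matters with a prey like 14-3-3β that binds many kinases. What would your controls show for a kinase that bridged the partners and phosphorylated the receptor as well? Its inactive version would still bridge, and if that alone gave full growth, it would look just like wild type. That is the pattern two of your hits show. You can conclude that their activity is dispensable in yeast, but they may still be enzymes of the kind you want.

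Where inactivation abolishes growth despite normal expression, catalysis is probably required. Even there, the target could be the adaptor, a yeast protein or the kinase itself, so keeping only that pair could leave you with no receptor kinase.

Take all four forward, with the activity-dependent pair first. Measure receptor phosphorylation and 14-3-3β binding with active kinase, inactive kinase and empty vector, checking that expression is comparable. I cannot say how likely the second pair is to succeed, but I am confident that these controls do not rule them out.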